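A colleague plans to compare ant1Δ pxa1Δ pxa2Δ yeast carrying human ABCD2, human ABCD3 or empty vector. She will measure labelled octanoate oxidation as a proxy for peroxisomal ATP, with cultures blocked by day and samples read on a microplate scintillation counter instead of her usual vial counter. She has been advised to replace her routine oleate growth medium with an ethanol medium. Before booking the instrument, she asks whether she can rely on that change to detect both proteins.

Yes, she can. In this strain, ABCD2 and ABCD3 both raise octanoate oxidation after growth on ethanol, whereas neither gives a significant gain after growth on oleate. Her routine medium would make two working proteins look inactive. The difference arises in the cells, so changing the counter or blocking by day does not affect the advice.

A suitable medium contains 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and the required supplements. Both oleate and Tween 80 stay out.

What the change delivers is a detectable rise in oxidation. Because oxidation also needs CoA, a later claim of ATP uptake would require showing that peroxisomal ATP is higher than in empty-vector cells.

For her present purpose, the revised plan is sound. She should book the counter, grow all three strains overnight at 28°C on ethanol for each block, and compare each transporter's summed labelled CO₂ and acid-soluble products with those of that day's empty-vector culture.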